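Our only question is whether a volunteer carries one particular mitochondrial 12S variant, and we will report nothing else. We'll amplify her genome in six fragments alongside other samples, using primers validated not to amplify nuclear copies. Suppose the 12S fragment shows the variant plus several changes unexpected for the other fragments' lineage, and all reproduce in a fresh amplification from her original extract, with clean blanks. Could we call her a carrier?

A nuclear copy would be the common objection, but your primer validation addresses that. The pattern also resembles a record pieced together from different sources, where repeating one piece says nothing about the others. In mitochondrial assemblies, the odd fragment can be the only correct one, so confirming it can leave most of the genome, and its haplogroup, wrong.

That might even happen here, but it can mislead you only if your conclusion draws on the other fragments. Yours rests on one position inside the fragment you would have re-amplified from her own DNA. Whoever supplied the other five, that base stays the same.

So yes, you could call her a carrier. Check that the fresh reads are clear at that position, and report the single-site result as planned. This question needs no further amplification.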